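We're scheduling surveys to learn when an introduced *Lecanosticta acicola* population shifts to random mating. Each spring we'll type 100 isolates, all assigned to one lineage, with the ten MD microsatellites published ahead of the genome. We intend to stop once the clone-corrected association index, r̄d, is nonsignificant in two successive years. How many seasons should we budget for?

Pooling lineages often keeps association high, but you're sampling within one.

Your stopping rule assumes that the signal can decay to zero, using indicators whose independence wasn't established when they were designed. If some indicators duplicate others, the signal has a floor that waiting won't remove.

Sex erodes association between separate loci, but barely touches markers occupying the same DNA. Your r̄d could therefore remain significant long after mating becomes random, and you would keep funding surveys of an apparently clonal population.

The reference genome locates MD11 inside MD1 and MD6 partly across MD10, so you have eight independent loci at most. Pick the more dependable marker from each pair now, and use those with the other six every year. Define genotypes from that set, clone-correct, and run 999 permutations. The duration depends on how often the fungus reproduces sexually, which you don't yet know, so seek renewable funding and review it against the eight-marker trend.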